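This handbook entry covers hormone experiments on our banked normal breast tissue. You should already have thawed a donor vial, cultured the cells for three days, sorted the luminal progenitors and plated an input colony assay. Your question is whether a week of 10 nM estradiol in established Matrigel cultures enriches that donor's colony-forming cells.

1. Omit irradiated fibroblasts from the gels. They raise progenitor frequency themselves, making an approximate doubling by estradiol look marginal.
2. Seed 50,000 progenitors per well of a 96-well plate, because dense cultures last without support.
3. Confirm that vehicle frequency stays near input, since other labs report mixed outcomes.
4. Assay PGR, GREB1, H19 and ESR1 after 24 hours of hormone to check responsiveness. Consider a seven-day exposure too.
5. Never discard cultures solely for flat PGR and TFF1. PGR induction is usual, but differs among labs.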